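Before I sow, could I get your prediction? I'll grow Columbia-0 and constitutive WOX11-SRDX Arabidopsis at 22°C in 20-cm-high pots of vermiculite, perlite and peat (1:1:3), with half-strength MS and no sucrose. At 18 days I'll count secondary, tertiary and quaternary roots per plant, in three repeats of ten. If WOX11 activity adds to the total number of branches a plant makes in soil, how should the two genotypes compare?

My first expectation is that Columbia-0 will have more branches. SRDX turns WOX11 into a dominant repressor, so it should shut down the targets of WOX11 even where a relative such as WOX12 might otherwise cover for it. Ordinary lateral roots can still form through the ARF7 and ARF19 pathway, so I'd expect the transgenic plants to branch, just less.

What could undo that? The WOX11 route is associated with wounding and environmental stress, so it might contribute little under very sheltered conditions. That would concern me with young, intact seedlings on agar. Your roots, though, will be pushing past coarse particles and through uneven moisture, which is the setting your hypothesis is about. Pots 20 cm deep should also give them enough room over 18 days that crowding won't erase a difference.

Then there is recovery, since fine roots cling to peat and snap during washing. To hide the effect, you would have to lose a considerably larger share from Columbia-0. A bushier system might lose slightly more, but with the same mix and the same gentle soaking, I'd expect breakage mainly to lower both counts and add scatter. Thirty plants per genotype across three repeats should reveal a substantial difference despite that. Quaternary roots may be scarce in both at this age, so most of the information will probably come from the secondary and tertiary counts.

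So the straightforward prediction holds. If WOX11 adds to branching in soil, WOX11-SRDX plants should have fewer total branches per plant than Columbia-0, with the same direction across repeats, while still making lateral roots. I can't tell you the size of the gap beforehand, but I'd sow as planned.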